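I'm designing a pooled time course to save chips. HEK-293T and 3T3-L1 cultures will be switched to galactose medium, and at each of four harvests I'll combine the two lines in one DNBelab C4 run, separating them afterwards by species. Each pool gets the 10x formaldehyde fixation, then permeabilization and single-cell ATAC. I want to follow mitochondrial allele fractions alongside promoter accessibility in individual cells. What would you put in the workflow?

A quick analysis of those pools could show variants vanishing from cells when they had merely gone unsampled. On C4, formaldehyde leaves both lines with roughly 10–20% mitochondrial fragments. Cold absolute methanol gives about 60–70%, along with better enrichment at transcription start sites, which helps your promoter question too.

At each harvest, give the pool 10 minutes on ice in 1 mL of precooled absolute methanol. Spin it down and wash with 1 mL of cold PBS at 300 × g. Follow with 10 minutes on ice in 100 µL of permeabilization buffer (10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA, 0.1% NP-40). Add 1 mL of its detergent-free version at pH 7.4, then pellet and wash twice at 400 × g. Keep spins to 5 minutes at 4°C. Resuspend in PBS with 1% BSA for DAPI counting and library preparation.

Map to a combined reference with nuclear mitochondrial insertions masked. Your pooling reveals cross-species mitochondrial reads, so adjust lysis and washes if they exceed about 1%. Use the same methanol preparation for all four harvests.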